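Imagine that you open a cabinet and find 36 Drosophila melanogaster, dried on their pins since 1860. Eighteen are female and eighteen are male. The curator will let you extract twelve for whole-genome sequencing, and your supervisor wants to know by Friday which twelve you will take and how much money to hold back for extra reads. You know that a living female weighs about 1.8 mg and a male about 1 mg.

The quick answer, twelve females with little held back, picks the very flies most likely to disappoint you. Live weight tells you how much DNA there once was. What you can sequence is whatever survived, and a larger body may stay damp and decay for longer after death. The little male can still give you a fine genome after all this time.

So take males, unless you need the X, which they carry singly and give you at half depth. Then do the arithmetic. Allow a weak fraction of one tenth for males and one third to one half for females, leaning high for flies this old, which may do worse still. Twelve females could easily mean six weak libraries. Eight males and four females mean about three, and most of your reserve belongs to those four females.

How sure are we? The evidence is slim, other labs do not all see it, and size has not been disentangled from sex. So sequence lightly first, compare the sexes' autosomal data within this one collection, and let insert length, mapping and duplication guide the rest of your spending.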